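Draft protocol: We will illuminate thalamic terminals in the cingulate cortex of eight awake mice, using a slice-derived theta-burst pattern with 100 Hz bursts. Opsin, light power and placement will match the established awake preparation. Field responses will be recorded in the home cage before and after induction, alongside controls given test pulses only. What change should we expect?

Comments: A recipe from isolated tissue can disappoint when its effect in the intact animal is merely assumed, and labs' results are mixed. In the awake orbitofrontal–striatal pathway, theta-burst and 5 Hz can do essentially nothing, though sustained 60 Hz depresses responses.

Your pathway, stimulation site and burst frequency, however, are ones where the transfer is known to work. Expect potentiation, possibly as much as a doubling. The recordings already planned will check its size in your hands, so proceed as drafted.

1. Record 30 minutes of baseline.
2. Deliver theta-burst to the terminals.
3. Record for another 30 minutes.
4. Report the change relative to controls, using one value per mouse.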